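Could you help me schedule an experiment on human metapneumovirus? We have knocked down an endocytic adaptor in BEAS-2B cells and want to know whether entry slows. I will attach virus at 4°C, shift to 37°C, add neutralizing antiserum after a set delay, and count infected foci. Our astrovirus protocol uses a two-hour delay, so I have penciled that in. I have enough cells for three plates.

Spend the first plate finding the delay. Metapneumovirus can be more than half protected from antiserum within about ten minutes, so by two hours even slowed cells may have caught up.

1. Choose one antiserum dilution, exposure time and temperature for all plates.
2. On control cells, add antiserum after 0, 5, 10, 20, 60 and 120 minutes of warming. Include wells without antiserum.
3. Confirm that the zero-minute wells are nearly blank. If they are not, check serum potency and cold handling.
4. Calculate the escaped fraction as foci with antiserum divided by foci without, and find where it crosses 0.5. If five minutes is already past that, repeat with earlier samples before interpolating.
5. Compare knockdown and control at that time, each against its own no-antiserum wells. A smaller fraction indicates slower entry.

A fusion or uncoating time cannot replace this pilot. Astrovirus 1 reaches half-maximal genome release in under an hour, yet can need about two for half-escape from serum. The right delay belongs to the virus, cells and stopping procedure together.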